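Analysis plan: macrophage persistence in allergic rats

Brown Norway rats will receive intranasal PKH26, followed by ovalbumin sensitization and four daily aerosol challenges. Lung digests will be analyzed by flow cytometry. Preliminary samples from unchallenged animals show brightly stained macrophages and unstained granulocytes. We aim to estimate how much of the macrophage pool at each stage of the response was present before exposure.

Specificity will be judged during challenge, when dendritic cells may briefly acquire dye even though monocytes, granulocytes, and baseline, saline and terminal samples look clean. This expectation rests on limited mouse evidence. One day after the first and last challenges, we will compare dendritic cell labeled counts and fractions between four labeled ovalbumin rats and four labeled saline rats, setting thresholds with an undyed, challenged rat. Excess labeling will trigger reanalysis with stricter dendritic cell exclusion. Dye in the interstitial macrophage gate will be quantified at baseline and will not count as failed delivery.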